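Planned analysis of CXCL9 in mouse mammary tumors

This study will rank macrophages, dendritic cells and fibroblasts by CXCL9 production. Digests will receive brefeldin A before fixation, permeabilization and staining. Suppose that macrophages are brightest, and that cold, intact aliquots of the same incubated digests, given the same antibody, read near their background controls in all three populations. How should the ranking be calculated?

The ranking will use the permeabilized stain in the standard way. That readout becomes misleading when protein on the cell exterior supplies much of a population's fluorescence. In digested B16-F10 melanoma, for example, CD34-low αSMA-low fibroblasts look rich in "intracellular" CXCL12 although most of it is on their surface, and calling them producers requires separate evidence.

Here the intact aliquots already answer that concern. They share the digest, incubation and antibody, and they are near background in every population. There is no appreciable surface pool to inflate any of the readings, so transcript measurements are not a prerequisite for interpreting them.

For each tumor, we will gate live single cells and calculate each population's CXCL9-positive fraction and median intensity relative to its permeabilized background control. Populations will be compared within tumors, with the mouse as the unit of replication. Given the supposed readings, we will report macrophages as the strongest CXCL9 producers per cell among the three populations.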